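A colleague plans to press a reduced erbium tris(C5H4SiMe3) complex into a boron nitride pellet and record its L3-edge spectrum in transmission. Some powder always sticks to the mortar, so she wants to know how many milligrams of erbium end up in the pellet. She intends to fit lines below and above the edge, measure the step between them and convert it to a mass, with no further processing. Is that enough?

The usual practice is to read an edge straight from the absorption curve, and its weakness shows when the question is oxidation state. In this erbium complex the added electron enters 5d, lowering the white line by only 1 eV or less, so good Er(II) can look oxidized. A valence assignment would call for comparing second derivatives of the sample, its precursor and a 1:1 mixture.

Her question, however, is how much erbium is present. The edge step counts erbium atoms in either oxidation state, and even complete oxidation would leave that count unchanged.

She should plot ln(I₀/I), fit the pre-edge and a post-edge region well clear of the white line, and extrapolate both to the edge energy. Their difference, taken before normalization, is the step. The erbium mass is the step multiplied by the pellet's face area and divided by the tabulated jump in erbium's mass absorption coefficient at L3. Scanning a few spots will check that the pellet is uniform and free of pinholes.

The plan is sound, and she should use the edge step as proposed.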